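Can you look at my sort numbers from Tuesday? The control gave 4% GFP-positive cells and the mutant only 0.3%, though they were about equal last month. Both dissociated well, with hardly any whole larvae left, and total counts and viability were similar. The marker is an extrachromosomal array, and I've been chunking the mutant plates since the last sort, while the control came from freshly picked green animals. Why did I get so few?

Most of your mutant worms have probably lost the array. Extrachromosomal arrays pass to only some of the progeny, and chunking carries over the non-green animals, which can take over within a few generations. Picking kept your control enriched, and the similar counts and viability argue against a bad prep.

Score about 100 animals from each strain under the fluorescence dissecting scope, using the plates that fed the sort if you still have them. If carriers are roughly ten times rarer in the mutant, that explains your numbers.

To recover, single 10 to 20 bright green L4s and keep the plates with the best transmission. Expand for only two or three generations before bleaching, treating the control the same way. Score the L1s before dissociating, so you can predict the yield and scale up if needed. If no green animals remain, thaw an earlier stock.

If plenty of mutants are still green, compare brightness and labelled cells per animal. Mosaicism or silencing could be reducing the signal, and dimmer cells may be missing your gate, so overlay Tuesday's GFP plots on last month's. Only suspect the mutation itself if the gap persists with freshly picked animals.

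For regular sorts, it is worth integrating the array and crossing the same insertion into both backgrounds. Meanwhile, freeze the re-picked line.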